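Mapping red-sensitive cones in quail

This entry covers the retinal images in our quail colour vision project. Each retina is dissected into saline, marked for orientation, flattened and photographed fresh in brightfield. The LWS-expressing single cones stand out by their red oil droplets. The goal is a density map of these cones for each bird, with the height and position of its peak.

Counting marked cells is the standard route to a map, but it can mislead when the mark comes from wholemount in situ hybridization. That treatment is thought to remove photoreceptors, so it is best used to identify the cone type, with numbers taken from an unhybridized retina. Our marker is a natural pigment seen in fresh tissue, so that source of loss is absent. Count the images directly.

1. Place a grid of about 200 sites over the retina from a random start, so that all regions have an equal chance of being sampled.
2. Tally the red droplets in each frame, because each belongs to one cone of the required type.
3. Divide each tally by frame area in mm² to obtain density. No allowance for hybridization loss is needed.
4. Check that the coefficient of error is below 0.1, and add sites around the maximum, since a coarse grid can miss a narrow peak.
5. Apply a Gaussian kernel matched to the grid spacing to reduce sampling noise, and record the peak from the result.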